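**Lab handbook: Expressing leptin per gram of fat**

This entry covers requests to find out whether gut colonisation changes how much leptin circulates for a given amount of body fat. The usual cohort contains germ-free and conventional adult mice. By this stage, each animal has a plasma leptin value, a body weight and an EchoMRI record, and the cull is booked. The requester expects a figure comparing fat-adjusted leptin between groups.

1. Adjust leptin using dissected depot mass. EchoMRI counts a variable part of the enlarged germ-free caecum as fat, making leptin per gram look falsely low.
2. Have one person remove the caecum, because it reveals the group.
3. Have a blinded colleague weigh interscapular brown, inguinal and visceral fat, using fixed boundaries for consistency. Label the sum an adiposity index.
4. Skip scan corrections. Subtracting caecal weight leaves the fat reading wrong, and rescanning without the caecum can inflate conventional readings.
5. Plot scanned against dissected fat by group, because the supporting evidence is limited.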